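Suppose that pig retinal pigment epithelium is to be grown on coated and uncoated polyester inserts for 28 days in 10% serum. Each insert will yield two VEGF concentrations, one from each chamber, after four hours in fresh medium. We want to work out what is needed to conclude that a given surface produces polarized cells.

Concentration times volume gives free VEGF, which equals what entered the chamber minus what was removed. The basal:apical quotient therefore describes accumulation, and need not track membrane organization. Here the two diverge: laminin gives approximately one and poly-D-lysine less, although bestrophin-1 is basolateral on both.

Membrane polarity thus needs its own measurement. Stain that protein in 10 µm cryosections and image at 63×. Summed fluorescence grows with region size, so normalize:

P = (basolateral intensity/area) ÷ (apical intensity/area).

Uniform staining gives P = 1. Retain surfaces above one, and decide among them using resistance and morphology.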